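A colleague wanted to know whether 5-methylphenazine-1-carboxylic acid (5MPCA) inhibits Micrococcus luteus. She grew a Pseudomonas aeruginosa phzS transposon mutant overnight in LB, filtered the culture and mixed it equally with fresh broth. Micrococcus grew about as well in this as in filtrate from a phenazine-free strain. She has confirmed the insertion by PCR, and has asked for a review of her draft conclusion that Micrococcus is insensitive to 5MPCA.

The conclusion is premature, because the cells may never have met 5MPCA. Blocking PhzS does not reliably make it accumulate in Pseudomonas supernatant. Reports conflict, so she should check hers by positive-mode LC-MS at m/z 239.0815.

I recommend repeating with E. coli K-12 expressing phzA-G, phzM and phzS frameshifted at nucleotide 998. She should grow it at 30 °C, keeping plasmid selection for yield if Micrococcus tolerates the antibiotic. After confirming production, she should add 5 mM dithiothreitol just before use to boost activity, matching both additives in her controls.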